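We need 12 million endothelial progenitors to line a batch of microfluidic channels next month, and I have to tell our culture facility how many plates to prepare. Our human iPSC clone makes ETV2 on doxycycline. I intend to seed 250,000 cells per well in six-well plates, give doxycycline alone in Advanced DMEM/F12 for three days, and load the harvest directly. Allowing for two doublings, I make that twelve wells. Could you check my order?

That quick estimate counts every harvested cell as endothelial, yet in Advanced DMEM/F12 only around a third may be. Induce in plain DMEM/F12 with 1 µg/mL doxycycline, changed daily, and exclude insulin because it lowers purity. Expect over 95% CD31+CD144+ cells at 72 hours, but no net growth. Seed about 2 million per well so that induction starts near confluence the next day. Pilot your clone and calculate yield as viable harvest × double-positive fraction ÷ cells seeded. Then order 12 million ÷ (2 million × yield) wells, rounded up, plus spares.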